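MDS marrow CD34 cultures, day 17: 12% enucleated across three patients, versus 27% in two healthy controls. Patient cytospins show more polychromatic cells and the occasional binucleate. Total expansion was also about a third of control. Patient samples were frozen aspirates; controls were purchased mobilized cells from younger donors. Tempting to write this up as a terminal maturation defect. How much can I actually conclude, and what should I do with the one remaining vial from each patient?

You can say that these patient cultures expanded less and were less mature at day 17, but not yet that MDS causes a terminal defect. Disease is confounded with age, cell source and handling, and three versus two is descriptive. The extra polychromatic cells could reflect delay, and poor expansion could reflect an earlier problem. Occasional binucleates also appear in normal cultures.

Keep the vials frozen until you have better controls, then proceed as follows:

1. Obtain at least three age-matched marrows, for example from hip replacements, frozen and processed like the patient samples. Rehearse the thaw on these. If you differentiate in IMDM, the base itself may be holding your controls at 27%, so split the terminal phase between it and human plasma-like medium (HPLM), with matched supplements. HPLM can raise enucleation and yield in healthy cells, though MDS cells may respond differently. Use whichever gives more reticulocytes per cell seeded for both groups, and report rates as specific to that medium and day.
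2. Thaw patients alongside controls with DNase, select CD34 cells, and seed equal viable numbers. Put a few hundred into colony assays to test progenitor output.
3. Follow counts, annexin V, CD49d/Band 3 and enucleation on days 7, 11, 14, 17 and 21, scoring cytospins blind. Catching up indicates delay, while a plateau supports a block.
4. Sort stage-matched basophilic erythroblasts and replate at equal density. Poor maturation from the same starting stage is your best evidence for a terminal defect.
5. Genotype early and late cells for each patient's known mutations, since residual normal cells can take over.

Freeze spare erythroblasts around day 7 so that you can repeat the terminal phase. If cells are scarce, prioritize the time course and genotyping, and report reduced erythroid output as a preliminary finding.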